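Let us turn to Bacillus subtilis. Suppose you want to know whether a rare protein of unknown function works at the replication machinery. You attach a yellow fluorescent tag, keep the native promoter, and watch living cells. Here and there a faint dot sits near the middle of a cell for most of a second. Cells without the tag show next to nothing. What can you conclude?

You cannot conclude much until you express the tag by itself from that promoter. A lone tag can make seemingly fixed, well-placed dots in perhaps 30% of cells, while tagless cells stay below 1%. That varies among labs and may differ in Bacillus, so measure it yourself. Only a reproducible surplus over the lone tag counts as evidence of binding. Then ask whether the surplus disappears in non-replicating cells, which ties it to replication. Finally, image replisome subunits with known copy numbers, so you know how few molecules you could have seen.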